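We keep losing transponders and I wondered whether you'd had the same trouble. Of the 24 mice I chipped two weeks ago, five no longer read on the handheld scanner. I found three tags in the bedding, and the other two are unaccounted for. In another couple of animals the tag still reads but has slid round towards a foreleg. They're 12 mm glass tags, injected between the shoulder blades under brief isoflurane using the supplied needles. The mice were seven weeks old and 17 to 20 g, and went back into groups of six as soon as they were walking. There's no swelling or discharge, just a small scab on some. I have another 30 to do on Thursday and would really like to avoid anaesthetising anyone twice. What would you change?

Most likely the tags are backing out before the needle track closes. On Thursday I'd do this:

1. Enter further down the back and tunnel towards the shoulders, leaving 5 to 10 mm between tag and hole. Avoid sideways sweeps, since wide pockets encourage migration.
2. Pinch behind the tag as you withdraw, then seal the dry hole with tissue adhesive, or a suture if it gapes.
3. Allow 30 minutes' warm recovery apart from cagemates, then scan daily for a week.

Palpate the two unexplained mice, since a tag that's present but silent has probably failed. Leave the migrated tags if they read in your apparatus and don't hinder movement.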